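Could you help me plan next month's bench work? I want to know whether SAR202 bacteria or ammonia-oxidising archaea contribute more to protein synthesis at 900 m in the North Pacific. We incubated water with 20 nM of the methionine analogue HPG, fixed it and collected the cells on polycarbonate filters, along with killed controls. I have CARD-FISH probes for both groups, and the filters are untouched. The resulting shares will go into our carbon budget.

Click the bare filters with 5–10 µM fluorescent picolyl azide before embedding them for CARD-FISH. Embedding first roughly doubles background, and standard azide can miss half your active cells, so the dimmer group would be underrepresented in your budget. Afterwards, embed, permeabilise and hybridise. Then dry the filters face down on slides coated with 3% gelatine and peel them off, cutting background about threefold. Set the threshold against killed controls before summing each group's signal. This full combination is unvalidated, so check cell and signal retention on spare wedges first.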